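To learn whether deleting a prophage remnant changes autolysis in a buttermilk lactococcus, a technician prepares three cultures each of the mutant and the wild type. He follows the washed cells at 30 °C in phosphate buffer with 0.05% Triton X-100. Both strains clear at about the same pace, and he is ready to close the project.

**1. Every well contained Triton. Why does that matter?**

Detergent permeabilizes membranes, so strains that differ through their membranes can look identical.

**2. Would leaving it out be enough?**

It might not be, since plain buffer at 30 °C can produce too little lysis to expose a gap.

**3. What should he run?**

He should divide each suspension among 30 and 37 °C, each with and without Triton, giving priority to detergent-free 37 °C. Within each condition, he compares blank-corrected percentage lysis, 100 × (1 − ODt/OD0), judging the strain gap against variation between cultures.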